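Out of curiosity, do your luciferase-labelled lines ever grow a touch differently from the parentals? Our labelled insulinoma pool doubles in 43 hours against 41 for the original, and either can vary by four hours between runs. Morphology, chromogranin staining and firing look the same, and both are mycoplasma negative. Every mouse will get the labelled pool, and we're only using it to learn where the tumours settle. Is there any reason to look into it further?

No, I'd go ahead with the mice. Labelled pools often grow slightly differently from their parentals, and your two-hour gap is smaller than the variation between runs, so it may not be a difference at all. The phenotype checks match, and because every mouse gets the same pool, a small growth difference wouldn't undermine your map of where the tumours settle.

Freeze plenty of early-passage vials so that each cohort starts from similar cells, since pools can drift. At the endpoint, image the excised organs promptly after luciferin, which locates deposits much better than whole-body imaging.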